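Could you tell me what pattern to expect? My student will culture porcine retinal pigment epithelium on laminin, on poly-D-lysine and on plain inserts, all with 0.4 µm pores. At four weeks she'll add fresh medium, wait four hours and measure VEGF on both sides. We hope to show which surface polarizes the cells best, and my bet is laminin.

She'll be taking an early sample downstream of surfaces that differ. In that arrangement, the group with the clearest path can come out ahead even when all the cells behave alike.

So expect basal bias most often on plain inserts, roughly equal readings on laminin, and perhaps an apical excess on poly-D-lysine. The coatings may soak up basal VEGF, although the mechanism hasn't been established. Taken literally, that pattern would have you abandon coatings that support perfectly good polarity.

Have her rank the surfaces by where bestrophin-1 sits, treating VEGF as an accessory measurement. She should stain frozen cross-sections, measure intensity per signal area on each face, and divide basolateral by apical. Expect values above one on all three surfaces. Laminin has no established lead, so award it the win only if its mean exceeds the others by more than donor variation.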